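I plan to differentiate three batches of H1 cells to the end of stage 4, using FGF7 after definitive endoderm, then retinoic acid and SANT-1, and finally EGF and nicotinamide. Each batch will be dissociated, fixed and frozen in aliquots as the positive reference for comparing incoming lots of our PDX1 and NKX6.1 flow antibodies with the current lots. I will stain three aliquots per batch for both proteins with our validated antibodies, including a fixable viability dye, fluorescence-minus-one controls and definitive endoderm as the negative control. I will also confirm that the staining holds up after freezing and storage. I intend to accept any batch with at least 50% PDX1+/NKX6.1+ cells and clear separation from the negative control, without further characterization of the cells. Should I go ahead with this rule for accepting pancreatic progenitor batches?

These cells have one job, which is to show whether a new antibody lot stains like the current one. For that they need to contain both antigens, give a readable signal and stay the same between aliquots. Whether they could go on to make beta cells has no bearing on the comparison.

Could the double-positive population be an artefact? Dead cells can bind antibody indiscriminately, but the fixable viability dye removes them. Spillover could blur the gates, but the fluorescence-minus-one controls show where those belong. Definitive endoderm should lack both proteins, so it gives me a measure of nonspecific staining. And I am qualifying the batches with antibodies that are already validated, so there is no circularity in using the cells to judge new lots.

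Identity is the other obvious question. PDX1 alone also marks neighbouring gut regions, and NKX6.1 alone occurs in neural cells, but their coexpression after this differentiation strongly suggests pancreatic cells. Some could be early endocrine cells rather than progenitors. That would matter in a study of developmental potential, but here they still supply the same two proteins. More markers, sequencing or further differentiation would not change which batches are useful.

The 50% threshold is somewhat arbitrary, though it gives plenty of positive events for comparing both frequency and brightness. The remaining cells may even help by showing background within the same tube. One batch might come out at 55% and another at 80%, but old and new lots will be compared on the same material, so that difference should not be mistaken for a lot effect. A barely resolved signal would be a real weakness, and the requirement for clear separation excludes it.

That leaves the material itself changing. Three aliquots per batch will show whether staining is repeatable, and I have already planned to confirm that it survives freezing and storage.

I am confident that the rule fits this purpose. I will go ahead and accept batches with at least 50% double-positive cells and clear separation from definitive endoderm, without further characterization.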